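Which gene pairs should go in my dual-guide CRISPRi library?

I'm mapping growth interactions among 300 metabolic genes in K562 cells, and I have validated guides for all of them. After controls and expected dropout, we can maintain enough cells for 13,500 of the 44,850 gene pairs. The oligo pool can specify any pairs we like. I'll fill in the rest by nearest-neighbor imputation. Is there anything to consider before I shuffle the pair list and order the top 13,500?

Best answer: Shuffle the genes instead, take the first 46 as a reference panel, and pair each with every other gene, including fellow panel members.

Your imputer finds neighbors by comparing scores against partners that both genes were tested with. A shuffled pair list gives about Nf² of those, where N is the gene count and f is coverage. For you, that's 300 × 0.3² = 27, whereas the panel supplies 46. Less noisy neighbor selection is the likely reason panels can do better once at least half the map is missing. At 60% coverage or higher, I'd keep your plan.

A panel of m genes costs m(N − m) + m(m − 1)/2 pairs, so yours takes 12,719. Fill the last 781 slots with random pairs among non-panel genes. Keep them out of similarity calculations, features and fitting, then correlate their scores with your predictions.

Experience differs between labs, so test this before ordering if you can. Repeatedly mask a dense CRISPRi map to 30% under each layout and see which recovers the hidden scores better.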